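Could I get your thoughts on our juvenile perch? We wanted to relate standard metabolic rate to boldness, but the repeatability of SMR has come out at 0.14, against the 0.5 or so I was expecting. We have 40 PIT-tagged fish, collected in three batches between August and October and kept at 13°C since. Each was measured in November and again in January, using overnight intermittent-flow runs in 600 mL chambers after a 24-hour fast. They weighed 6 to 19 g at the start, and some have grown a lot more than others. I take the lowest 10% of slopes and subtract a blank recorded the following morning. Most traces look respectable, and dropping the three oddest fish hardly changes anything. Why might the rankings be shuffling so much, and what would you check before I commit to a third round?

My best bet is measurement noise from chambers that are large for your smaller fish. A 6 g perch in 600 mL is 100:1, against the usual 20 to 50:1, so slopes at 13°C will be shallow. I'd check these in order, using your existing data.

1. The lowest 10% of shallow slopes can mostly reflect noise. Recalculate using the 20th percentile or the mean of the lowest normal distribution, and compare odd and even cycles within each night. Disagreement, especially in small fish, calls for longer closed phases or 200 to 300 mL chambers for them.

2. A morning blank overcorrects earlier slopes if bacteria build up overnight. If it exceeds about 10% of fish uptake, model a rising background, and take blanks before and after in future. Look for chamber effects too.

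3. Uneven growth may have really changed the rankings. Model log SMR against log mass at each measurement, with round and batch as fixed effects and fish as random, then see whether growth predicts the shifts.

4. Fish may still be digesting or settling. If uptake is still falling at dawn, fast for 48 hours and record for longer.

Bootstrap the confidence interval too, since with 40 fish it could reach 0.4. Before a full third round, measure 12 to 15 fish twice, a week apart. Good agreement suggests real change over winter, while poor agreement points to the method.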